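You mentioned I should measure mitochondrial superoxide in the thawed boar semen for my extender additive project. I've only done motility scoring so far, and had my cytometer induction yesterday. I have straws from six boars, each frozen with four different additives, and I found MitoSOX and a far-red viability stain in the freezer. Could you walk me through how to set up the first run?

Make the first run a pilot with one spare straw. Thaw as usual and dilute in warm BTS to 2 million sperm/mL. Prepare unstained, MitoSOX-only, viability-only (half freeze-killed) and double-stained tubes, plus a double-stained positive control with 10 µM antimycin A.

Incubate with freshly diluted 2 µM MitoSOX for 20 minutes at 37 °C in darkness. Add the viability stain as directed, washing out extender first if it's a fixable dye.

Ask the facility to help set compensation and detectors, roughly 585 nm for MitoSOX and 660 nm for viability. Collect 10,000 single sperm, using stained extender alone to recognize yolk particles. Report MitoSOX in live sperm only, since dead cells stain misleadingly.

Once antimycin gives a clear shift, run each boar's four additives together with matched timing, scoring motility alongside.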